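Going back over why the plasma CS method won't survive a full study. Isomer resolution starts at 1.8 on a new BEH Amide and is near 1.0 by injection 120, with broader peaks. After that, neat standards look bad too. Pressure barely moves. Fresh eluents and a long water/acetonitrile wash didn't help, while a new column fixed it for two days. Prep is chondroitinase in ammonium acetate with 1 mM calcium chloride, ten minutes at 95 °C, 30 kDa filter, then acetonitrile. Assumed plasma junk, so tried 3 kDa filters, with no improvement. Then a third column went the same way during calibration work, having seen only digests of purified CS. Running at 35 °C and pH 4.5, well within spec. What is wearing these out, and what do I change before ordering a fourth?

My best bet is the calcium chloride. It passes both filters, is present in the purified CS digests, and may accumulate on the packing in high acetonitrile. The mechanism isn't proven, but bound calcium would interact with sulfated, carboxylated sugars and broaden even neat standards without raising pressure, and water/acetonitrile has no competing ions to displace it.

1. Chelate the calcium or drop it. To protect the column, add EDTA to 2.5 mM (5.3 µL of 50 mM per 100 µL) after digestion and before heating, including in calibrators and blanks. Use more if needed to exceed total calcium and magnesium, counting the plasma's share, and check for ion suppression. Alternatively, chondroitinase ABC and AC don't require calcium. For ABC, use 50 mM ammonium acetate near pH 8 and confirm the yield matches. Check the enzyme stock for salts too. If you need calcium for chondroitinase B and EDTA costs too much signal, remove the calcium afterward with ammonium-form cation exchange resin and check recovery.

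2. Try rescuing a dead column. With the MS disconnected, run about 50 column volumes of 100 mM ammonium formate, pH 3, in 20% acetonitrile. Failing that, try 1 mM ammonium EDTA in mostly water. Rinse thoroughly before returning to high acetonitrile. Restored resolution would strongly support metal fouling.

3. On a recovered column, run 120 EDTA-treated or calcium-free digests, checking resolution every 20. Then confirm the cause, if you wish, with repeated calcium buffer blanks without EDTA.

4. If it still declines, suspect other digest salts or iron from the LC. Decline with neat standards alone implicates the LC, so passivate it following the manufacturer's procedure. Otherwise, desalt on graphitized carbon.

Fit a guard column either way, and keep injections to 1 or 2 µL.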